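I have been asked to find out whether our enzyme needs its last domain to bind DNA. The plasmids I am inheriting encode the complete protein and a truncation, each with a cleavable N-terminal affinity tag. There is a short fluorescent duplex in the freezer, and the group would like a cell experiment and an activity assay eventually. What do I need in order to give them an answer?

My first instinct is to leave the tags on because they match. But that assumes the tag costs both proteins the same, and I know of a basic DNA-binding enzyme where it does not. With an N-terminal Twin-Strep tag and enterokinase site, its helix-turn-helix deletion looks about six times weaker on short DNA. Untagged, the deletion holds 20 bp at least as well as the complete protein. Mine may differ, but I have to find out.

So untagged protein comes first. I will purify both versions identically and make sure no nucleic acid comes along.

Next, the freezer probe is not enough. That enzyme gains affinity on longer DNA while its truncation does not, opening a gap of around fivefold by 60 bp. I will run anisotropy with 1 nM labelled duplexes of 20, 40 and 60 bp, changing the range if my protein needs it.

What if the group wants to use tagged data? Then I will cleave half of each preparation, confirm that cleavage is complete and mock-treat the remainder. All four samples get titrated against a short and a long duplex, and I calculate Kd(truncated)/Kd(complete) for each matched pair. If cleavage leaves the ratio within error on both probes, the tagged comparison stands. If it shifts, I use the untagged values.

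For cells I need four constructs, with each protein tagged at each end. In an overexpressed, deregulated form of that same enzyme, the deletion abolishes a histone-associated modification signal with N-terminal GFP and leaves it intact with C-terminal GFP. A split like that would not tell me which fusion to believe.

I will assay activity even if binding looks normal, since a truncation can bind well and still work slowly.

I will order the duplexes now, and blame the deletion only for a defect that survives removing or moving the tag, with the DNA lengths stated.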